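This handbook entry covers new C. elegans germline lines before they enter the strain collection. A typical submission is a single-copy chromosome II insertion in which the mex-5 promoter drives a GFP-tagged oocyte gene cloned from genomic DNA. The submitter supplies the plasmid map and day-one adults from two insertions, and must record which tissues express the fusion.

1. Mark all native introns on the map, because they may add tissues to the promoter's pattern.
2. List the intestine as a candidate, because intronic GATA-factor sites might drive expression there. This mechanism remains unproven.
3. Image whole tagged and age-matched untagged worms identically, including a long exposure, because gut granules can mask dim GFP.
4. Subtract the untagged intestinal mean, and compare the remainder with control variation to separate signal from noise.
5. Record a GFP-specific excess in both insertions as probably real, because autofluorescence would also appear in controls.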